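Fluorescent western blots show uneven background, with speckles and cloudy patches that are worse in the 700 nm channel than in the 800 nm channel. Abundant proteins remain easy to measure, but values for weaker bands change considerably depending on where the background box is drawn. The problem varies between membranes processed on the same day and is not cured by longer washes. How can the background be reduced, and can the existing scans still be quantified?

The likeliest cause is fluorescent contamination or uneven membrane handling. Both vary between blots and resist washing, and most autofluorescence is stronger at 700 nm.

To locate the source, scan the empty glass, an unused wetted membrane, a blocked membrane and a secondary-only membrane at identical settings. The first to show the pattern points to the fix:

1. Dirty trays or glass cause patches and specks. Coomassie residue, bromophenol blue and pen ink all fluoresce at 700 nm. Clean with water and then alcohol, use dedicated trays, trim the dye front before transfer and label in pencil.

2. Autofluorescence or partial drying causes clouds. Use nitrocellulose or low-fluorescence PVDF, wetting PVDF fully in methanol. Keep one membrane per tray, submerged and moving freely.

3. Blocker particles cause speckles. Use fresh, filtered blocker, and leave out Tween until the antibody steps.

4. Aggregated or excess secondary causes specks or haze. Spin the stock and use about 1:20,000 with 0.1 to 0.2% Tween 20, adding 0.01% SDS for PVDF.

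If all four controls are clean, suspect dirty transfer pads or reused primary antibody. Meanwhile, move weak targets to 800 nm and the loading control to 700 nm.

The existing scans are usable for strong, unsaturated bands, but weak bands need checking individually. On the raw images, use equal-sized boxes and subtract the median local background from a narrow border above and below each band, since the median resists speckles. Then repeat with a second reasonable method, such as a lane-profile baseline.

Set acceptance rules before comparing treatments. A workable rule is to keep bands that exceed about three standard deviations of nearby blank boxes after subtraction and agree within about 20% between methods, provided your effect is well above that uncertainty. Exclude bands crossed by a speck or patch edge. If a conclusion depends on bands that fail, rinse and rescan the stored membrane on clean glass, then rerun those samples if necessary.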